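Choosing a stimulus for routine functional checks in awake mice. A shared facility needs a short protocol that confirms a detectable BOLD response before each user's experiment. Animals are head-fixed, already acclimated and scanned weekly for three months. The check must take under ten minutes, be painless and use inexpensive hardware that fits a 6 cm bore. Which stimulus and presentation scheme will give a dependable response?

Use flashing light from a blue or green LED outside the magnet, delivered to both eyes through plastic optical fibers with diffusing tips. It is cheap, painless and compact, and needs no contact with the animal. Avoid red, which mice see poorly.

After a 60 second dark baseline, present eight blocks of 15 seconds on and 30 seconds off, for seven minutes in total. Flash at about 5 Hz with 10 to 20 ms pulses, triggered by the scanner and dim enough to avoid squinting or startle. Fix the tips to the cradle about 1 cm from the eyes. Gradient-echo EPI with a 1 second TR and TE around 12 to 15 ms suits 7 to 9.4T.

Score predefined regions in the superior colliculus and lateral geniculate nucleus, which respond more dependably than cortex. Expect changes of roughly 1%. A regional t value above 3, with acceptable motion and temporal SNR, is a reasonable starting criterion to refine on pilot data. Log weekly amplitudes to reveal drift.

When a check fails, confirm light at the fiber tips first, then inspect the eyes and motion. For visually impaired strains such as C3H and FVB, or users studying vision, substitute gentle whisker air puffs with the same block timing and score barrel cortex.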